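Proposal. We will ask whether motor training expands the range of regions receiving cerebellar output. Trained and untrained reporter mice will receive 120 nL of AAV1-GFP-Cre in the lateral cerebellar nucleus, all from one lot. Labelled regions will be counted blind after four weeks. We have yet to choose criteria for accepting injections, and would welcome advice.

Review. Unequal viral potency would be the usual objection, but your single lot answers it.

I am more concerned about assigning a lasting label to the place where you put it. Labels picked up by bystanders exaggerate a source's reach, as when mitochondrial dye escapes from donor cells, stains their neighbours and is scored as organelle transfer. Your bystanders would be neurons outside the cerebellum, whose targets would inflate the count and could mimic or obscure a training effect.

A contained spot is an insufficient criterion, because AAV1-Cre can still infect parabrachial neurons, probably along the superior cerebellar peduncle. Use smaller, dorsal injections. Image the entire ipsilateral parabrachial nucleus, injection core and ventrolateral thalamus at identical settings. Weak, thalamus-like nuclear GFP suggests transsynaptic labelling, whereas core-like brightness suggests infection. Exclude substantial infection, record traces, and count neither reuniens nor amygdala without independent confirmation.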